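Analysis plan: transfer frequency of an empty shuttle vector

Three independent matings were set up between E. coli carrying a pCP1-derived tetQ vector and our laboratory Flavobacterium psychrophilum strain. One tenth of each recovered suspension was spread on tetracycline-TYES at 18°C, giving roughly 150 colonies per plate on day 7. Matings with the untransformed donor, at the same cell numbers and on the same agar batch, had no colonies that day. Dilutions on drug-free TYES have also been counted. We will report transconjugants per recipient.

Suitability of the counts. In this species, tetracycline-TYES sometimes allows hundreds of plasmid-free recipients to form colonies by days 6–7, and a count then says nothing about transfer. That growth appears whether or not the donor carries a plasmid. Our matched matings with the untransformed donor were blank on the day of counting, so the selection held under these conditions. We will keep tetQ and analyze the existing plates in the ordinary way. Rebuilding the vector with a gentamicin marker is unnecessary.

Procedure.

1. We will record the day 7 count for each mating beside its control count. Colonies appearing after that reading will not be added.

2. We will choose colonies at random from each mating and restreak them on selective agar alongside the parent strain.

3. We will confirm the vector by plasmid extraction from the purified isolates. PCR from the original plates will not count as confirmation, because leftover donor DNA can give a product. The fraction confirmed is the number yielding plasmid divided by the number picked.

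4. We will obtain total viable recipients in each recovered suspension from the yellow colonies on drug-free TYES, correcting for dilution, volume plated and total suspension volume.

5. We will calculate transconjugants per recipient as (colonies × fraction confirmed) / (fraction plated × total viable recipients). The fraction plated is 0.1 throughout.

6. We will present all three frequencies with their geometric mean and range, treating each independent mating as one replicate.

Reporting. The methods will state the strain, tetracycline concentration, plating density, temperature and day of scoring, together with the blank controls and the extraction results. The estimate will apply to this strain and medium. No additional matings or antibiotic titrations are planned, since nothing in these data calls for them.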